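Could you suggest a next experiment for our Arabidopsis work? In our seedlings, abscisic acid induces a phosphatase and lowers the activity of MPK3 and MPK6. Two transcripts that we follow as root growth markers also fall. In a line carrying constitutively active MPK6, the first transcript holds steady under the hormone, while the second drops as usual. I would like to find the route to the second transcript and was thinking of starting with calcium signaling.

Start with MPK3. Your line leaves it inhibited, and the two kinases may look after different transcripts. Recovering the first shows only that the construct does MPK6's job.

Silence each kinase individually without hormone, check that its partner is unaffected, and assay both transcripts together. Then silence the phosphatase and add hormone. If the second transcript follows MPK3 and its hormone response weakens without the phosphatase, MPK3 is your leading candidate, which you can test with an active version. Turn to calcium if verified loss of both activities leaves that transcript unchanged.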